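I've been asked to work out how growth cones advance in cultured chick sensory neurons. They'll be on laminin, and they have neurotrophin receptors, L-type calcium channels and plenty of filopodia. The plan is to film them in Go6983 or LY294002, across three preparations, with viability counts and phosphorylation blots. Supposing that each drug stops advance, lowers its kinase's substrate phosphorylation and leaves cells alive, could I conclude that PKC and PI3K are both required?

I'd be going from "this treatment stops it" to "this target drives it", with nothing independent in between. If a treatment reaches a second contributor, I'd unknowingly add that share to the first. I remember something similar with RNAs aimed at one inherited retrovirus family. Distant families can decline as well, perhaps through common inflammatory signals, so confirming that the target fell doesn't show that it acted alone.

My blots have that weakness too. What else could these compounds reach? Both reportedly affect L-type channels, and calcium influences growth cones. I don't know that this would explain a block in chick neurons, but I could be counting one channel effect as two kinase requirements. Three healthy preparations would merely repeat the mistake.

So that result would establish drug sensitivity only. I'll add an unrelated PKC inhibitor and wortmannin, up to 1 µM and replenished, checking that each kinase stays suppressed. I'll try PMA alone, and titrate nifedipine and diltiazem separately. If the alternative inhibitors spare advance while the channel blockers stop it, I'll knock down the channel and measure whether the original drugs reduce calcium entry.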